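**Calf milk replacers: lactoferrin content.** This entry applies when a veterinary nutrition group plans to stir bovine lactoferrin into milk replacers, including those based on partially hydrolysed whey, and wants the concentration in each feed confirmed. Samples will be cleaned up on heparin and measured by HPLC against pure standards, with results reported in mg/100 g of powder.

1. Treat each replacer's recovery as unknown. In some partially hydrolysed infant formulas, one pH 8 phosphate extraction misses around half the added lactoferrin, although it serves well for milk. Laboratories' results differ, so test the actual feed.
2. Prepare three unspiked portions and three spiked near the intended content. Spikes experience the preparation losses that pure standards escape.
3. Extract twice with warm 200 mM phosphate, pH 8, since a second round may be sufficient. Complete the assay.
4. Subtract the unspiked mean from the spiked mean to remove existing lactoferrin, then divide by the addition. Retain this extraction at 90–110%.
5. For lower recoveries, mix 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, adjusting to pH 6.0 with phosphoric acid. It largely prevents the loss in formula, making it the first thing to try for replacers.
6. Shake 1 g in 11.5 mL for an hour at 40°C and centrifuge. Below 100 mg/100 g, re-extract with 11 mL to recover more. Carry the spikes through, and adopt this buffer when they return 90–110%.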